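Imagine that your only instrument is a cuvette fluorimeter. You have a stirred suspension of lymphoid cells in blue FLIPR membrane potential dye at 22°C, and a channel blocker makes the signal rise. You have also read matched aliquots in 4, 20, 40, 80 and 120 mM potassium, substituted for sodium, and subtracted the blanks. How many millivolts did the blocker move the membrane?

Log fluorescence tracks voltage, and voltage follows Nernst provided potassium dominates, which you cannot take for granted. So plot ln(F/F0), the log signal relative to baseline, against log potassium, using natural logarithms. Fit above 10 mM, allowing an intercept. Your answer is 25.4 mV times the blocker's ln(F/F0), divided by the slope.

That slope is minus the dye's apparent charge. Expect about 0.7, although cuvette background may shift it. One or more, which Goldman calculations with guessed permeabilities can produce, suggests you are understating changes. Well below 0.6, you may be overstating them twofold or more, so check with an electrode first.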